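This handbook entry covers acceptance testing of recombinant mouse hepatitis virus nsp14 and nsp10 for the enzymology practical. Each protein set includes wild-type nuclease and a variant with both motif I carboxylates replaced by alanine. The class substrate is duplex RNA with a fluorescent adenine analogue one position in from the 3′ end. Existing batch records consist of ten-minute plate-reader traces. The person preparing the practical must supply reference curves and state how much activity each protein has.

The reporter is penultimate, so it takes two excisions to release it. A slow enzyme could spend all ten minutes in the resulting lag and look dead. This variant can read flat by FRET, but labs disagree, for unknown reasons, about whether its SARS-CoV-2 equivalent, D90A/E92A, is inactive. Check each batch yourself.

1. Purify the subunits separately, so that each can be tested alone. Align constructs before comparing records, because residue numbering can differ.
2. Start with about 10 µM duplex RNA, 0.01–0.1 µM nsp14, a tenfold excess of nsp10 and 2 mM magnesium at 30°C. Excite at 310 nm and read at 380 nm to follow 2-aminopurine release.
3. Measure equimolar intact RNA and free reporter, which is over tenfold brighter. Calculate conversion as (F − F_RNA)/(F_free − F_RNA). Use RNA without enzyme as zero, because subtracting the variant would erase any activity it has.
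4. Run a pilot well beyond the wild-type plateau, so that a delayed rise has time to appear. The blank should stay flat.
5. Assay nsp10 alone, each nsp14 alone, including the variant, and each mixture at matched concentrations. This step matters most, because a rising trace does not by itself show stray RNase. Comparable activity from one component suggests contamination. Activity only on mixing supports intrinsic catalysis, although it cannot exclude wild-type carryover.
6. Compare lags and subsequent linear slopes per unit enzyme, because late endpoints understate defects. Conversion is roughly 1 − exp(−3rt/T), where r is relative rate, t is elapsed time and T is the time wild type takes to reach 95%. A hypothetical variant with 5% activity converts about half its RNA by 5T.
7. Test the same preparation by FRET or on a gel, since the result may not hold in another assay.
8. Record activity as detected or not detected, with conditions and detection limit. There is no established curve or residual percentage that the variant must match.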